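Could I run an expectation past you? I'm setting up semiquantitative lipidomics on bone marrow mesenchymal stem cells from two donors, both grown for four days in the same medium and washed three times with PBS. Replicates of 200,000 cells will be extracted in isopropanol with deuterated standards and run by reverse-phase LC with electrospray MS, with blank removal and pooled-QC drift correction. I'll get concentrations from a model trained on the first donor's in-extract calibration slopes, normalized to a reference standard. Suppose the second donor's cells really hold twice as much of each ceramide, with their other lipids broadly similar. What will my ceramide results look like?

Let's look at what the calibration relies on. It learns how much signal each lipid gives in the first donor's extract, so it transfers if the second extract behaves similarly during extraction and ionization. Here we have the same cell type, medium, washes and cell number, with broadly similar bulk lipids.

Could different coeluting compounds still change the response? To erase a doubling, they would have to halve ceramide response relative to the standard. The main suppressors at these retention times are abundant lipids, which we have assumed to be similar, while residual PBS salts elute much earlier. Ceramides are minor components, so doubling them adds little competition for charge or risk of saturation. We might see rough differences of 10 to 20%, and the deuterated standards' raw areas would reveal anything much larger.

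The model may also misjudge individual response factors, for example because ceramides lose water in the source and divide among adducts. That can bias a concentration appreciably, but we apply the same factor to the same species in both donors, so it cancels in their ratio.

We should see about twice as much of each well-detected ceramide in the second donor, a log2 difference near 1, with other lipids near a ratio of one. Species close to the blank will be noisier. The absolute concentrations remain semiquantitative, so the donor ratios will be more trustworthy than comparisons between different ceramide species.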